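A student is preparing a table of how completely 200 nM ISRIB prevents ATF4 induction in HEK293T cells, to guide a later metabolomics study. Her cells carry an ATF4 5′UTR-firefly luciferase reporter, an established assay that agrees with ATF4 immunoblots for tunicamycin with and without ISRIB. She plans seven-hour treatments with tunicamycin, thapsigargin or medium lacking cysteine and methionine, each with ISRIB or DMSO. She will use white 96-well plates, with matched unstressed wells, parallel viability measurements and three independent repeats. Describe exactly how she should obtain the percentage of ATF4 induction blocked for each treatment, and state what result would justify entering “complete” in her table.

The natural approach is to compare stress-induced luminescence with and without ISRIB. That is validated for tunicamycin, and I expect it to carry over to thapsigargin, which also acts through PERK. Matched unstressed wells cover basal ISRIB effects, and viability measurements cover cell loss.

Could luminescence nevertheless sit at baseline while ATF4 remains induced? Removing cysteine and methionine makes that plausible. Methionine is needed to initiate translation, and both amino acids are needed to build luciferase, so this stress restricts production of the readout itself. Endogenous ATF4 faces that shortage too, but it is shorter and can also accumulate through increased transcription or slower degradation, which a 5′UTR reporter does not capture. Scarce charged initiator tRNA could also favour ATF4 translation by a route that ISRIB's action on eIF2B cannot reverse. Living cells could thus give little light while retaining substantial ATF4. I am unsure how large the discrepancy would be, but agreement under tunicamycin cannot exclude it, and the metabolomics will depend on the real protein.

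I would have her obtain the table values from quantitative ATF4 immunoblots at seven hours, running all three treatments for comparability, within the linear range and normalised to total protein. For each repeat, induction is the stressed signal minus its matched unstressed signal, calculated separately for ISRIB and DMSO. Percentage blocked is 100 × (1 − induction with ISRIB / induction with DMSO). She should report the mean and confidence interval across the three repeats, entering “not determinable” wherever DMSO induction is not clearly above noise.

She should enter “complete” only when endogenous ATF4 is clearly induced with DMSO and stays at its unstressed level with ISRIB, with preserved viability and a lower confidence limit above a preset threshold, such as 90 percent. Baseline luciferase alone would not justify that word for the starved cells.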